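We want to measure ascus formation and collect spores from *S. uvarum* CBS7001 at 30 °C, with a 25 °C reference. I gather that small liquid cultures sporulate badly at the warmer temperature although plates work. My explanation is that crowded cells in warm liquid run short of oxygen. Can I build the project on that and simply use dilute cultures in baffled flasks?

I would not commit the project to that explanation. Plates do outperform liquid for this strain at 30 °C, and culture format is probably why, but that does not establish oxygen as the cause. The procedures also differ in pregrowth and handling, so better aeration might leave you just as short of spores.

Use the procedure known to work. For each temperature, grow a 5 mL YPD overnight at 25 °C, pellet it at 2000 rpm for two minutes, and take it up in 450 µL sterile water. Spread 150 µL apiece on three plates of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Allow ten days, then score within three days by suspending a quarter lawn in 1 mL water. Make two counts of at least 200 cells, dividing asci by asci plus unsporulated cells.

Before relying on flasks, you would need to run them beside this whole procedure, in triplicate at both temperatures, with identical scoring. For now, base the project on plates at both 25 and 30 °C.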